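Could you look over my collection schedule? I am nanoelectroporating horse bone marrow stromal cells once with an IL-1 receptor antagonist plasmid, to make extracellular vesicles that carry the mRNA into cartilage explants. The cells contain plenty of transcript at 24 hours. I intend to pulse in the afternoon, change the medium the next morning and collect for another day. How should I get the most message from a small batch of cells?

Keep that first night's medium, because it may hold your best vesicles. Vesicle mRNA can peak alongside cellular mRNA near 8 hours, ahead of particle release, then drop while the cells still express strongly.

Collect and replace the medium every 4 hours from pulsing through 32 hours. Count purified vesicles (N) and measure transcript copies after DNase treatment (M). Track yield, ΣM, and loading, ΣM/ΣN, and stop once new intervals add mostly particles. Start with 0–16 hours, but let your measurements decide, since these timings are not established for horse cells.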